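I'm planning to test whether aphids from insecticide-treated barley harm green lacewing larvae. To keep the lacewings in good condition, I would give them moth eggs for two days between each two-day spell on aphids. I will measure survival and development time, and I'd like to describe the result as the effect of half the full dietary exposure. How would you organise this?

Half the time may deliver much less than half the aphids. Adult Orius majusculus bugs rotated this way between moth eggs and caterpillars remove about a third as many caterpillars per prey period as on caterpillars alone. Whether lacewings do likewise is an open question.

Count aphids removed per living lacewing per aphid period under alternating and aphid-only feeding, using equal surpluses and subtracting predator-free losses. Include eggs alternating with nothing to reveal whether aphids add any benefit. Keep aphids alone as the worst case, and claim roughly half exposure only if the two removal rates are similar.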